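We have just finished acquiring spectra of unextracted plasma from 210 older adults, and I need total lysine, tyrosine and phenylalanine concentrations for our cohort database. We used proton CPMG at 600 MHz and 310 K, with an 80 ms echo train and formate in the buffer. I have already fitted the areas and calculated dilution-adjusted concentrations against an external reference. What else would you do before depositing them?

Correct for protein binding first, because it can hide up to half your lysine signal. Fast-exchange binding broadens peaks as it weakens them, which lets you estimate the missing amount.

Run protein-free standards with formate, matching buffer, temperature and apodization. For every metabolite in every sample, measure how many Hz wider one resolved line is at half height than in the standard. Deduct formate's widening, which reflects shimming. Multiply the concentration by approximately 1 + 0.567 × the remainder. Verify this empirical relation with certified reference plasma, then deposit the values as linewidth-corrected estimates.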